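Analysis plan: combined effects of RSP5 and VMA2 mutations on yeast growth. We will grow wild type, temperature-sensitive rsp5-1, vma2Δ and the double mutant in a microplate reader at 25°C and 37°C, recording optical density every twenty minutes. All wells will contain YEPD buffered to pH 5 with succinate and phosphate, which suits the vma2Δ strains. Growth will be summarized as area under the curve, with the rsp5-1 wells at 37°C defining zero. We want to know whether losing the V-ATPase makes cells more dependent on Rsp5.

The wells meant to define zero contain rsp5-1 in pH 5 medium. On plates, that medium suppresses the allele's temperature sensitivity, so the single mutant grows at 37°C while rsp5-1 vma2Δ grows very poorly. Liquid cultures may well do the same. Calling those wells zero would then subtract real growth and make the double mutant's defect look like ordinary heat sensitivity. My own guess is that the medium helps cells get by with less Rsp5 activity, but the analysis needs only their measured growth.

We will first spot ten-fold dilutions of rsp5-1 and wild type on unbuffered YEPD and on YEPD buffered to pH 5 with 50 mM potassium succinate and potassium phosphate. Plates will stay at 25°C and 37°C for at least three days. Mutant growth at 37°C on buffered plates alone will count as suppression, and will not be grounds for discarding the stock as a revertant. We will repeat the comparison in the reader to see whether it carries over to liquid.

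Next, we will isolate independent double-mutant spores at 25°C. Every microplate will carry these isolates, wild type and both single mutants at matched starting densities, at each temperature. Curves will be corrected with cell-free medium.

We will report an interaction if the independent doubles consistently grow much worse than the two single mutants on that microplate would lead us to expect. The rsp5-1 strain need not match wild type, but it must grow enough for a further defect to show. If it fails in liquid, we will make the comparison on pH 5 agar.

Any claim that Rsp5 is inactive will require a direct assay, such as substrate ubiquitination, with control strains shifted in parallel.

Cell-free wells will therefore define zero, and rsp5-1 will be analyzed as a comparison strain whose growth is measured in every run.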